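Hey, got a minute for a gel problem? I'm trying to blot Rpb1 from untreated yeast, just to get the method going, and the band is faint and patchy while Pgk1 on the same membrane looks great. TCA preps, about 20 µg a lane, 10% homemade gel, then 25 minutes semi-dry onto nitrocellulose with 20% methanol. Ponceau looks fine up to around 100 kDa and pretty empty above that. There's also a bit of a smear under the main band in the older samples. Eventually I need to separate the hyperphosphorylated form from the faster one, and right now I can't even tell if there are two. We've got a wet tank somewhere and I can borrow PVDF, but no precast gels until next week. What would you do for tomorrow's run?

Poor transfer is the likeliest problem, since Rpb1 is about 190 kDa and your Ponceau staining fades above 100. For tomorrow:

- Pour a 6% gel and run until the 100 kDa marker nears the bottom to separate the forms. Blot Pgk1 separately, as it will run off.
- Wet transfer to methanol-wetted PVDF in Tris-glycine with 10% methanol and 0.05% SDS, at 100 V for two hours with ice, or 30 V overnight in the cold. Roll out bubbles carefully.
- Use fresh preps, since the smear suggests degradation. Neutralize the TCA fully and heat for only five minutes.

Coomassie stain the gel afterward. If large proteins remain, transfer longer. If transfer looks good but the signal stays weak, load 40 µg and check your antibody, since 8WG16 favors hypophosphorylated Rpb1 and can miss the upper band.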